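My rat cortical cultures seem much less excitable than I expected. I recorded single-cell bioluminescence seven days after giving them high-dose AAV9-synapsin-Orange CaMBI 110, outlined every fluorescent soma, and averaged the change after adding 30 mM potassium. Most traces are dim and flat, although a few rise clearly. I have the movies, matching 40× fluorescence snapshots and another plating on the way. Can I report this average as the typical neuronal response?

That average would probably understate the response and blame the neurons for a failed sensor. After a week of strong expression, Orange CaMBI 110 may well have formed puncta. Cells in that state still fluoresce, so you would have outlined them, but they give little bioluminescence and do not report stimulation.

Have a colleague who has not seen the traces classify each soma in your snapshots as diffuse or punctate. Recalculate from diffuse cells alone and give the proportion excluded. Never discard a cell merely because its trace is flat. Allow for substrate decay by fitting unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, where P is the plateau, and converting background-subtracted light L to L(t)/B(t) − 1.

If puncta are common, the real remedy is to record your next plating on day 4 after transduction. Even day 5 can be too late. This window is only loosely established, so follow puncta daily from day 3 and confirm that a sister dish brightens with potassium. Wait longer only when cells are both faint and diffuse.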